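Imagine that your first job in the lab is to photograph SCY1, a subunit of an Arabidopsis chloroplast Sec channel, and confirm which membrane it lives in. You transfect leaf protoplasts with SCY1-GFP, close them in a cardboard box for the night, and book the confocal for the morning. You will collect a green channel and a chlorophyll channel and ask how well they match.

That box can change your answer. In darkness, SCY1 enters the chloroplast but lingers in the stroma, so expect a correlation near zero. In light it reaches the thylakoids, and you should expect roughly 0.7. So make two plates in W5, one under growth lights and one boxed, for 12 hours at 22 °C, timed to the donor plants' day. Check that a soluble stromal marker stays distinct from chlorophyll. The dark plate shows you import, and the lit plate shows the destination. Other proteins may differ, so test each both ways.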